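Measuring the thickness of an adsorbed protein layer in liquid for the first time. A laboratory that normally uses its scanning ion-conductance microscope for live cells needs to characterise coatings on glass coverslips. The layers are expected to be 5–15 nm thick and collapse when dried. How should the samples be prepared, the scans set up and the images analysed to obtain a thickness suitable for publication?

Scratch the coating down to the glass and measure the step in buffer, keeping the sample wet throughout.

- Coat cleaned coverslips by the usual protocol, rinse, and scratch gently with a fine needle. Check that the same pressure leaves bare glass unmarked, and mount rigidly.
- Use filtered buffer with about 150 mM salt and pipettes of roughly 100 megohms. Allow 30 minutes for drift to settle.
- Verify z against a 10–20 nm step standard, and use a short-range head if available. Aim for noise below 1 nm.
- Start in hopping mode at 100 mV, with a 0.5–1% setpoint, 100–200 nm hops and a slower approach than for cells. Scan 5–10 µm fields with the fast axis crossing the edge.
- Level using only the exposed glass, exclude the ridge of debris, and take the separation between the two height histogram peaks.

A charge difference between protein and glass can shift apparent heights by nanometres, even in 150 mM salt, so repeat at both polarities and a second setpoint. If they disagree, report both polarities and take the thickness from AFM. Averaging won't reliably cancel the error, because the pipette tends to stop closer to strongly charged surfaces of either sign. Raising the salt may reduce it, if the protein tolerates that.

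Report the mean and standard deviation across at least three independent coverslips, with about five fields each, along with the imaging conditions. The size of the charge error is uncertain for proteins in hopping mode, and ions can pass through loose layers, making them read thin, so confirm with AFM in liquid at about 100 pN even if the polarities agree. For coatings that resist scratching, peel off a PDMS mask instead.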